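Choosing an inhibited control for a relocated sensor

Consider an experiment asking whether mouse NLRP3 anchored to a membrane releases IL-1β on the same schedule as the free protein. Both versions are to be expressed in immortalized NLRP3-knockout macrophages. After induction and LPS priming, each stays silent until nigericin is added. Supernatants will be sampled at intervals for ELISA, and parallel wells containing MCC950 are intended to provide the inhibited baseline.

The anchored protein waits for nigericin, and that detail settles the choice of drug. Resistance to MCC950 is a concern with NLRP3 fusions that cluster and signal with no trigger, for which oridonin, CY-09 or RRx-001 is given before induction. Membrane-tethered versions that still need a trigger are suppressed by MCC950 much as wild type is.

Pretreat both lines with drug or vehicle, add nigericin, and express release at each time as a percentage of the same construct's vehicle value. MCC950 is the appropriate control here and should be used for both lines.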